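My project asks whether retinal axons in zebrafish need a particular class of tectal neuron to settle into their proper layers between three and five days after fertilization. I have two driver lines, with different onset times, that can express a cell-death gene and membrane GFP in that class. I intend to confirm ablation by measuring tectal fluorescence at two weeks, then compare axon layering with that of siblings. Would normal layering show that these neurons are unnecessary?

It would support that only if the neurons were largely gone during days three to five. In pupal fly T4 neurons expressing hid, roughly a quarter to half of the dendritic signal remains two days after driver onset, despite almost complete loss in adults. Drivers with the same final outcome can differ greatly along the way. Those rates are not established for fish or other killing genes, so measure yours.

For each line, collect ablated larvae and stage-matched GFP siblings lacking the death gene across days three to five, and keep the two-week sample. Divide mean GFP by mean neuropil counterstain in the same tectal region and depth, then divide the ablated value by the sibling value. Confirm loss using a marker independent of the driver, because cells it has not reached will be dark. Check that the tectum's general structure survives and that retinal axons still reach it.

Use the line that leaves least in that window while preserving the tissue. If both leave a lot throughout, call the ablation partial and draw no conclusion from normal layering.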